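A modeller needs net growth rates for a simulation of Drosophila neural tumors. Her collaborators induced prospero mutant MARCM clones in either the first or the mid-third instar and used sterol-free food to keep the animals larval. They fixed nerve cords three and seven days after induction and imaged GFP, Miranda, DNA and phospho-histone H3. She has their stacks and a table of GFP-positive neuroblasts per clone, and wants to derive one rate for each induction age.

Let a clone contain N neuroblasts. All are permanently mutant, but only a fraction f still display GFP, so the table records G = fN. Over an interval Δt, the true rate is

r = ln(N₂/N₁)/Δt.

Substituting G for N gives

r(GFP) = r + ln(f₂/f₁)/Δt.

The extra term vanishes only if f stays constant. Within about a week, however, late-induced neuroblasts become quiescent-like, and many lose GFP while keeping Miranda. The term turns negative, so the simulation could eliminate tumors that actually persist. Early clones usually contain Chinmo-positive cells that sustain growth and should suffer less, exaggerating the difference between ages.

She must therefore measure N directly. In each whole stack, without a GFP mask, she should count every cell in contiguous clusters of supernumerary Miranda-positive cells, accepting nuclear staining. Solitary normal neuroblasts are excluded by their positions in controls matched for age and diet. She then computes r from N, and f = G/N separately for each age and time.

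This cluster definition lacks validation by lineage tracing, so she should confirm that G matches N in young clones and that uninduced animals lack clusters.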